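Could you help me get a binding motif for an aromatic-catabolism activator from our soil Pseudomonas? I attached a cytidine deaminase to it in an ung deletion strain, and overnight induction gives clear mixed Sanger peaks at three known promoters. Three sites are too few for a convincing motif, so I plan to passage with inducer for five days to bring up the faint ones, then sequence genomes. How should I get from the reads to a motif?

Settle the harvest time first, because five days could leave you with fewer sites than one. Although each edit is inherited, its frequency can fall during continued induction, probably because heavily edited cells divide more slowly. Your faint sites could slip below detection. Here is what I would do.

1. Start three independent cultures, inducing at about OD600 1.0. Dilute them fivefold with fresh inducer every 12 hours. Even this gentle schedule can lose signal.
2. Bank cells at 12, 24, 36, 48 and 72 hours, and read the most edited base of each known promoter by Sanger sequencing. I would expect a maximum near 24 hours, but let your traces decide. A later drop at all three need not mean a broken construct.
3. Sequence the best time point at roughly 100-fold coverage. Keep variants common to all three cultures and absent from parent, empty-vector and deaminase-only controls.
4. Run motif discovery on the 100 bases either side of promoter edits. Do not weight sites by editing frequency, which does not measure affinity.
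5. Check new sites with a binding assay.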